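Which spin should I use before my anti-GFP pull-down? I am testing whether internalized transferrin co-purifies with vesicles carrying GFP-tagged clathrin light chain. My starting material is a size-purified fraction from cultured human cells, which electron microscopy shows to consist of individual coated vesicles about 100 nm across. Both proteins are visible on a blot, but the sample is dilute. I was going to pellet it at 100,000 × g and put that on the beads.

Go ahead at 100,000 × g. A slower pellet deserves priority when you start from infected leaf extract, where clathrin seems to remain on larger endocytic compartments and much of the associated cargo sediments at 30,000 × g. Your material has already been sized and consists of small coated vesicles, so there is no such larger population to rescue.

Spin for about an hour in the cold, resuspend gently in detergent-free buffer that preserves coats, and capture. Blot the eluate for transferrin and clathrin beside a control-bead sample.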